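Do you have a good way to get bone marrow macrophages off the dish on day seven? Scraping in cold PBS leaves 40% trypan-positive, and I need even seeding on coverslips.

Grow them on non-tissue-culture-treated Petri dishes and lift them with cold EDTA. Macrophages grip treated plastic so tightly that scraping tears them, and changing the dish usually makes the biggest difference.

- Rinse twice with calcium- and magnesium-free PBS, then add 5 mL of the same PBS, ice-cold, with 5 mM EDTA per 10 cm dish.
- Leave at 4 °C for 10 to 15 minutes, until the cells round up, then wash them off by pipetting without making bubbles.
- Collect into cold complete medium in polypropylene tubes and spin at 300 g for five minutes. Expect around 90% viability.

If this batch is already on treated plastic, use Accutase for 10 to 20 minutes at 37 °C, finishing gently with a cell lifter if needed. Trypsin lifts them poorly. Temperature-responsive UpCell dishes are a pricier fallback, useful when surface proteins must stay intact.

For 13 mm coverslips in a 24-well plate, seed about 100,000 live cells in 500 µL with your usual M-CSF, remixing the suspension every few wells. Press each coverslip down first so cells can't settle underneath. Rock the plate front to back and side to side, since swirling piles cells in the centre, and leave it on the bench for 15 to 20 minutes before incubating. Let them recover overnight before any treatment.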